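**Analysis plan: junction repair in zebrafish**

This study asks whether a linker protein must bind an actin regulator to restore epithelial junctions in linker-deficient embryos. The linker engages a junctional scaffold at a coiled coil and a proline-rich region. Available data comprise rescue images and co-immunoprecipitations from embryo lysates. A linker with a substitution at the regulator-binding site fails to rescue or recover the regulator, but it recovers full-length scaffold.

The primary analysis will assess the two scaffold contacts individually, because recovery of full-length scaffold can persist after one has failed.

Wild-type and substituted linkers, identical to the rescue constructs, will each be paired with full-length scaffold, a coiled-coil deletion and a proline-rich deletion. Each deletion reports on the contact left behind. Isolated linker domains will not be substituted, since a mutation's effects can differ between constructs. All six combinations will include input, bait recovery and untagged-bait controls.

Interpretation will follow three rules:

- If both linkers recover both deletions comparably, we will consider the results supportive of a requirement for regulator binding.
- If only wild type recovers a deletion, we will report that the substitution disrupts regulator binding and one scaffold contact, and that rescue may need either or both.
- If wild type fails to recover a deletion, that contact remains untested, and we will conclude only that rescue depends on the substituted residue.

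Binding will be scored qualitatively. We will make no claims about affinity or direct contact from these lysates.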